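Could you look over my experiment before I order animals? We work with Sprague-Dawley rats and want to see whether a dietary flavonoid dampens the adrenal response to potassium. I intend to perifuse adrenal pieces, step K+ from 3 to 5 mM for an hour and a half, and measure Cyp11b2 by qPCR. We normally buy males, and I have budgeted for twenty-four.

I would build this around females and hold off on the full order. In mouse fragments, your stimulus gives about twice as much Cyp11b2 mRNA in females and no measurable increase in males. If rats behave similarly, an effective flavonoid would look useless in your usual animals. Female rat adrenal cells also appear more sensitive to potassium, but the evidence is sparse, so check your own strain first.

1. Pilot about six females without flavonoid, adding a separate male group if you still hope to use them.
2. Provide potassium-deficient feed (under 0.02%) the night before. The mouse procedure includes this, although its benefit is unconfirmed.
3. Keep one adrenal from each rat at 3 mM and expose the other to 5 mM for 90 minutes.
4. Subtract the control gland's reference-normalized Ct from the stimulated gland's. A difference of −1 means a doubling.
5. Proceed only if induction is clear. With pilot standard deviation s, allow about 16s²/d² rats per arm to detect a flavonoid effect of d cycles with 80% power.

Keep the sexes apart in the analysis, because averaging responders with nonresponders could cost you half the signal.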